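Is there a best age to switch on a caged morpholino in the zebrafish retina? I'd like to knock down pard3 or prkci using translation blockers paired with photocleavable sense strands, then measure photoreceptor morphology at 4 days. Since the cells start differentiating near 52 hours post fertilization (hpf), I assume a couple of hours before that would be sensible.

Aim for about 30 hpf. At that age, uncaging either morpholino takes the apical fraction of the cell to less than half its usual value. Waiting until roughly 42 hpf or beyond yields little or no phenotype, though this rests on anecdote. Slow protein depletion, poor UV penetration through pigment and an earlier role in progenitors are all possible explanations.

Give at least 20 minutes of UV, and leave some injected siblings unexposed, because the cage may leak. At 4 days, look for shrunken apical domains in a properly layered retina with enough cells to measure. Expect to lose around half the rods with pard3 and three quarters with prkci.

Is going early sure to work? No. It does produce a phenotype with these targets, but nobody has established a required lead time, and the cell loss may defeat your particular measurement. If you only need late PrkC inhibition, use 3 µM myristoylated PKCζ pseudosubstrate inhibitor from 50 hpf. Otherwise, uncage at 30 hpf and stain for the target before believing any negative result.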